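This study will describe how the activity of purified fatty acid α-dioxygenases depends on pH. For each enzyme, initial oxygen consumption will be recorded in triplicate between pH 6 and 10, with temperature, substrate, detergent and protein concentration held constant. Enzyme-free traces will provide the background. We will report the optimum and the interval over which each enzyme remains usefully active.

Profiles will be built from separate 0.1 M solutions of acetate (pH 6), Tris–HCl (pH 7–9) and glycine–NaOH (pH 9–10). We will avoid universal mixtures because phosphate and certain sulfonate Good's buffers can inhibit these enzymes, and pH-dependent inhibition survives normalization. Each buffer will be plotted as its own series. Disagreement at pH 9 will be reported as a buffer effect, without averaging, and any narrow optimum will require confirmation in a second buffer. Since few family members have been characterized, these checks will be repeated for every enzyme.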